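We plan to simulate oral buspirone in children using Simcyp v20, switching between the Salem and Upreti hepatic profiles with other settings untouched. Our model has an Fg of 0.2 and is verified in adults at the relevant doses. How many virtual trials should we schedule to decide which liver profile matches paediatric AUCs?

Most people would question the compound model first, but your adult verification addresses that. I would look at the component you are accepting untested, because its error gets attributed to whatever you vary, however many replicates you run. Methods that infer dengue prevalence while assuming that patients' blood counts behave alike everywhere can read high, probably because they convert site differences into extra cases.

Your untested component is the intestine. Too little metabolism there would inflate AUC and could disqualify a reasonable liver curve.

Version 20 pairs Salem with maturing intestinal CYP3A4 and Upreti with no intestinal ontogeny. This can distort tacrolimus predictions, though reports are mixed, and for buspirone it is a suspicion to check. Before adding replicates, schedule six configurations: each liver profile with maturing, flat and Upreti gut curves entered explicitly. Compare fold errors across ages. If the winner changes with the gut curve, more trials will not identify hepatic maturation.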